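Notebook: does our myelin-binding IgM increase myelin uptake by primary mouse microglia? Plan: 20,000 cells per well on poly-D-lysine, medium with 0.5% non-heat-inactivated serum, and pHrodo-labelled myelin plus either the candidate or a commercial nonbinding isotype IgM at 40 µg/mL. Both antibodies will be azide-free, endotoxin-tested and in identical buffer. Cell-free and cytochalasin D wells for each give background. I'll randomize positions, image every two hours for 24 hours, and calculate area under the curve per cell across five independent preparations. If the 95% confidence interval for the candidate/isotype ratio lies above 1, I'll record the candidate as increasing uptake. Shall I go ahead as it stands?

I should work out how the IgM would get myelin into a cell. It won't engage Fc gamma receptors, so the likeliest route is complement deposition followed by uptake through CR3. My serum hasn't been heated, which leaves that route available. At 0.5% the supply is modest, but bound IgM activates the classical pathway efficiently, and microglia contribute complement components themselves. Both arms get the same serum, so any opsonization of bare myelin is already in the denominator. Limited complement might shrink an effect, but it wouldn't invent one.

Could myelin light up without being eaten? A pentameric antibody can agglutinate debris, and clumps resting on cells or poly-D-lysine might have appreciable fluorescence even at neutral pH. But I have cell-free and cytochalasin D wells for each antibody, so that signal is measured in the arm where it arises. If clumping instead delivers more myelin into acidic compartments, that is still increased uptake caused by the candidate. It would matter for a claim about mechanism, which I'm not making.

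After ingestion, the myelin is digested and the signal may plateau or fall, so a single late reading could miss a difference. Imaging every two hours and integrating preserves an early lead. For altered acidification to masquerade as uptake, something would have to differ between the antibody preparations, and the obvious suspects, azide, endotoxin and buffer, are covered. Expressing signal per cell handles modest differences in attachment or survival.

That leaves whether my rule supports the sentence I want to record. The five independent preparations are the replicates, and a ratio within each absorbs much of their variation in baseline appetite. But increased compared with what? I mean more than the cells would eat without antibody, and none of my wells measures that. The cell-free and cytochalasin wells show only the signal when nothing is ingested. My denominator is cells exposed for a day to 40 µg/mL of another IgM, and not binding myelin doesn't guarantee that it leaves microglia alone. If it lowered uptake by 30%, an inactive candidate would score 1/0.7, or about 1.43. The same bias could recur in all five preparations and give a convincing interval. I can't tell from the design whether this control suppresses uptake, but my rule couldn't distinguish that from stimulation.

So I won't run it as it stands. Every plate will also carry cells with myelin and antibody buffer alone. I'll record increased uptake only if the interval for candidate/vehicle lies above 1, and call the increase specific only if candidate/isotype passes too. Reporting isotype/vehicle alongside them will show whether the control moved the baseline.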